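Why might a cleaner sample give a bigger signal? In an antibody assay for vaccines, the preservative thimerosal reaches the test plate with the sample and dulls the response, possibly by damaging the plate's coating or the antibody. Preservative-free material escapes this.

Similarly, enzymes that measure an algal sugar polymer can fail in concentrated culture medium but succeed after chromatography, perhaps because it removes inhibitory polymers. Both assays seem to be held back by something that arrives with the target.

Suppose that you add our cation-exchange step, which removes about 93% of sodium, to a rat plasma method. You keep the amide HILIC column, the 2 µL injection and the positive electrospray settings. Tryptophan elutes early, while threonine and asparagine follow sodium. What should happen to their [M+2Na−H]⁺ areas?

Here too, cleanup changes the conditions of detection. Sodium hampers electrospray as the preservative and polymers may hamper those assays, so untreated areas are depressed. Unlike them, it also forms part of the product, and predicting from that alone would make a successful cleanup look faulty.

Expect tryptophan's adduct to shrink, but those of threonine and asparagine to grow. Polar amino acids eluting after sodium are probably limited more by suppression than by a shortage of sodium. Confirm this as follows.

1. Locate sodium and verify its removal at m/z 226.95.
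2. Compare absolute adduct areas against matched precipitated-only extracts.
3. Infuse labelled analytes after the column with each extract and a solvent blank, looking for weaker suppression wherever adducts grew.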